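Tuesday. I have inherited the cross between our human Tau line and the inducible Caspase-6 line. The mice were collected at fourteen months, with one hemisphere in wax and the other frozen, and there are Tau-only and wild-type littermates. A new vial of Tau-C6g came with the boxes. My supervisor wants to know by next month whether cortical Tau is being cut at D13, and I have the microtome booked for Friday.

What would brown neurons tell me? Tau-C6g labels paraffin sections even from wild-type mice, whose Tau lacks the epitope, so all the colour could be cross-reaction. Omitting the primary wouldn't reveal that. I'll cancel Friday and run denaturing westerns on the frozen halves.

First I need known cleaved material: 200 ng of recombinant human Tau with 330 ng of active Caspase-6, at 37°C for one and four hours, plus an undigested tube. I'll pick an antibody dilution that sees only the digests.

I also need to know whether it sees cut Tau from brain. I'll heat Tau-only lysate at 95°C for five minutes, spin, acetone-precipitate the supernatant, and digest 100 µg in caspase buffer.

These go beside 20 µg of RIPA lysate per mouse, made with protease and phosphatase inhibitors. I'll use a light-chain-specific secondary and check on parallel blots that the digests lose Tau12 signal but retain total Tau.

A Tau-sized band counts if wild-type and undigested lanes lack it. Blaming Caspase-6 takes an increase over Tau-only mice. I must warn my supervisor that empty lanes will be inconclusive, because this antibody can miss cleaved brain Tau and detection in vivo is unproven.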